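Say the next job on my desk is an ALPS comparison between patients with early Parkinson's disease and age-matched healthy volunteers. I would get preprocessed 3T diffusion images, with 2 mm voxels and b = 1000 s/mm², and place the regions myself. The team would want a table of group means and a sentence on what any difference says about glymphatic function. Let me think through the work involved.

My instinct would be to pick clean blue and green patches and be reassured by their FA. But in these populations that produces values around 0.1 above those from patches without strongly unequal radial diffusion, and FA looks much the same in both.

So I need two rounds of placement, with diagnoses concealed. One uses the normal colour map. The other uses a copy with every voxel of λ2/λ3 greater than 1.8 turned black, and I stay off those. Each round needs 2 × 2 voxel projection and association regions on both sides, at ventricular body level. The index is (Dxx,proj + Dxx,assoc) / (Dyy,proj + Dzz,assoc).

Then I count how many black voxels my normal regions caught in each group. Practically none means I keep the normal values. Anything more means two columns in the table, and multi-fibre fits on a handful of scans. Left–right crossings are only a candidate explanation, so the masked column is a sensitivity analysis unless those fits place them chiefly in the black voxels.

For the team's sentence, I'll state whether the group difference survives masking, without equating a lower index with impaired glymphatic function.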